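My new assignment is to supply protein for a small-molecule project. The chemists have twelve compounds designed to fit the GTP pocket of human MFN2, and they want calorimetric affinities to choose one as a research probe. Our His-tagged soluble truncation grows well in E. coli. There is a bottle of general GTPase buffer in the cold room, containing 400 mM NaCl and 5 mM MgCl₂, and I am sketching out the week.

Those compounds need a vacant pocket. With that bottle, I would get mostly dimeric MFN2 still plugged with E. coli nucleotide, and a good binder could look inactive. So I will mix fresh, magnesium-free buffers, with 1 M NaCl for lysis and Ni-NTA and 800 mM for overnight dialysis. The 5 mM MgCl₂ and 150 mM KCl can wait until gel filtration. Before handing anything over, I will confirm monomers by light scattering and check a denatured aliquot for nucleotide by HPLC, since size cannot establish vacancy.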